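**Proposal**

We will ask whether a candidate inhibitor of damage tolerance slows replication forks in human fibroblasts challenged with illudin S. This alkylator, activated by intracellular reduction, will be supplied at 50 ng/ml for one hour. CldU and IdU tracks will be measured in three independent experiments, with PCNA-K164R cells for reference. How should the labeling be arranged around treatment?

**Review**

The challenge works through a conversion step, so the end of exposure need not mark the height of its effect. Conventions inherited from prompt responses make tardy ones look weak. Horse white cells, for example, produce their oxidative burst unusually late, for unknown reasons, and recordings timed for other mammals underrate it.

Here the convention would be adding IdU at washout. Even tolerance-deficient forks have slowed little by then, so an effective inhibitor could be rejected.

Please specify a wait, because the response to illudin S builds for hours after removal, probably as adducts appear. Give 25 µM CldU for 30 minutes before treatment. After washout, allow three hours without illudin S or label, then give 250 µM IdU for 30 minutes. This matters more than contiguity, so compare median lengths without pairing tracks. Run vehicle and inhibitor-only controls on that schedule, and require clear shortening in PCNA-K164R cells before calling the compound inactive.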